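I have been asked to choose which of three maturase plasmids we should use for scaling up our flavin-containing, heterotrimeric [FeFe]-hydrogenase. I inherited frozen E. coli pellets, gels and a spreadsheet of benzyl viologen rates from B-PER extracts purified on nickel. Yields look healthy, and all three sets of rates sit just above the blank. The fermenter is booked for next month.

I cannot rank these yet, because detergent extraction might have erased nearly all the activity while sparing the yield. I will sonicate the spare pellets on ice with 1 mM DTT and 2 mM FMN, repurify, and rank by activity per milligram. Aeration need not deter me, since nitrogen-saturated buffers and argon flushing can suffice. The precedent is only one enzyme, so I will split one pellet between both lysis methods with matched additives. If our resin allows, I will also test with and without fresh dithionite, which reportedly prolongs some hydrogenases' activity.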